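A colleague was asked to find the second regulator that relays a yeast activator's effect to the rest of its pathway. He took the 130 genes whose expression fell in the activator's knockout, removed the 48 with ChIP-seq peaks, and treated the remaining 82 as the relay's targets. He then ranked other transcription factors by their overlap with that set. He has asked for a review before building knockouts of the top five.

First scan those 82 promoters for the original activator's motif, continuing just past each start site. ChIP can leave many occupied sites undetected, so some of these genes may need no relay. Set aside those with proximal matches as possibly direct, and redo the ranking on genes with neither motif nor peak. Another good ChIP dataset may confirm many candidates, though a second blank would not rule them out. Because matches can be accidental, settle the remainder by motif mutation or UV damage footprinting, which needs neither crosslinking nor antibodies. The knockouts should await the new ranking.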